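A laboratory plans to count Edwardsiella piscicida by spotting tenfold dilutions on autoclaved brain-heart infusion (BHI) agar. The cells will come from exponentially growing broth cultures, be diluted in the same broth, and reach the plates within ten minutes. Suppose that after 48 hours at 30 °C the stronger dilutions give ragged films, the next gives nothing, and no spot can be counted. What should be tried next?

Death in the diluent is the usual suspect, but these cells spend only minutes in a broth that supports their growth.

More telling is that growth would stop just where cells cease to have close neighbours. Independent cells thin out in proportion to dilution. When survival depends on jointly destroying something harmful in the surroundings, clusters live, single cells fail, and growth ends abruptly.

The related E. ictaluri can behave this way on ordinary BHI agar, giving patches where colonies should be. Peroxide from heating or illuminating the medium is probably responsible. For E. piscicida this is only a suspicion, but if it holds, the blank spots received live cells. Reading them as empty would understate the population, and finer dilution steps would not repair the count.

In E. ictaluri, bovine liver catalase at 100 U/mL brings back isolated colonies, so that is the thing to try. Autoclave one batch of agar, cool it to 45–50 °C, and divide it. Add fresh, filter-sterilized catalase to one half, pour both, and spot the same dilution series on each.

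If the suspicion is right, the supplemented half should give distinct colonies whose numbers drop about tenfold at each step. If both halves remain patchy, check that the enzyme bubbles in hydrogen peroxide and pour again. If catalase helps, put it in all counting plates, and measure any selective medium's recovery against nonselective catalase agar, since plain BHI would be a faulty standard.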